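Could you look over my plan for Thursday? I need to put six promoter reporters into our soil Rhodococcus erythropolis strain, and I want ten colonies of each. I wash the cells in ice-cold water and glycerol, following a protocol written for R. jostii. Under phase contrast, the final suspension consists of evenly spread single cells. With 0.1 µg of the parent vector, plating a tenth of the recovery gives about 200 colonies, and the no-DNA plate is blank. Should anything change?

A hasty answer would see a soil actinomycete on a borrowed cold protocol and replace a preparation that works. Room-temperature washes are worth testing when chilled cells gather into clumps and transform poorly, probably because clumps restrict access to DNA and make the pulse uneven. Your finished suspension contains single cells and transforms well, so keep the cold washes.

Your efficiency is 200 ÷ (0.1 µg × 0.1), or 2 × 10⁴ colonies per µg, which is ample for this job.

1. Prepare one batch in your usual way, with enough for eight pulses.
2. Pulse 0.1 µg of each reporter at your existing settings. Use the remaining two aliquots for the parent vector and a control without DNA.
3. Recover as usual. Spread a tenth on one selective plate and the concentrated remainder on another, in case a construct transforms less readily.
4. Restreak ten colonies per reporter and confirm them by PCR.

If one reporter fails while the parent vector works, check that plasmid's concentration and integrity first.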